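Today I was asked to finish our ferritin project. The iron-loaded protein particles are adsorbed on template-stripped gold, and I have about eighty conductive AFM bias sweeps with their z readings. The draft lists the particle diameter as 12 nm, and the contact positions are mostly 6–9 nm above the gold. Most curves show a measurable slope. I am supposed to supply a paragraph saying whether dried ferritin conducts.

What would an insulator look like at these heights? I cannot assume it would read zero just because tunnelling is too short-ranged. Leakage sometimes persists to about 20 nm, although other setups see almost nothing through 2–6 nm. With such conflicting experience, I have to find out how ours behaves.

My priority is therefore two references, vaterite and gold particles, running from a few nanometres to well past 20 nm. I will match the substrate, tip type and settings, vacuum-dry overnight and work in dry gas. Roughly 100 bare-substrate sweeps will mark the top of our range. I will find particles without contact and raise the tip between them.

Then I will graph near-zero dI/dV against contact z minus substrate z. The 12 nm diameter overstates the gap, so I will not use it. Ferritin points count only beyond the height where vaterite sinks into noise and gold does not.

If none do, or I cannot obtain references, my paragraph will say that we observed current but could not separate it from tip–substrate leakage, leaving ferritin's conduction undecided.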